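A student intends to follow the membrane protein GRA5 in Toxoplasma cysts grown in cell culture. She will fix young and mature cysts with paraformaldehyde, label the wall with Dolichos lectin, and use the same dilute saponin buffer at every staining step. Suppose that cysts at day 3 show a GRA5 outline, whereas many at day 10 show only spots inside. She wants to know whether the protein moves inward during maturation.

**1. Does identical processing make the two ages comparable?**

No. Continuous saponin spares the outline in nearly all day 3 cysts but erases it in over half at day 10, probably by extracting GRA5. The artifact grows with age and therefore resembles a developmental change. Triton removes the outline from virtually all mature cysts.

**2. How should she stain to keep the outline?**

After 10 minutes in 4% paraformaldehyde and a 0.1 M glycine quench, she should apply 0.01% saponin for a single 10-minute period. Most importantly, every subsequent block, antibody solution and wash must be free of detergent.

**3. What else does she need before interpreting the images?**

She needs more strongly permeabilized partners, because the short exposure leaves day 3 walls unlabeled by the lectin and might miss GRA5 in the matrix. These get 0.01% saponin in 3% fetal bovine serum for 30 minutes at room temperature, and then throughout staining. She should use them to view walls and interiors, and claim no inward movement from her original images.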